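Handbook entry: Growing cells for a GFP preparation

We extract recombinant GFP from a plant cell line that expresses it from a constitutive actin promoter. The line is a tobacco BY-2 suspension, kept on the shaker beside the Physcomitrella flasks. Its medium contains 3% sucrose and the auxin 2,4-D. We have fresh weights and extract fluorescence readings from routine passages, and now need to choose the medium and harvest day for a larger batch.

Keep the usual medium, including its sucrose. Sugar is a concern in illuminated Physcomitrella expressing a protein from the actin5 promoter, where 1% glucose or sucrose can remove most of the product over two to three weeks. That moss can live by photosynthesis, so it can do without sugar. This line is BY-2, which is non-photosynthetic and depends on the medium for carbon and energy.

1. Prepare the standard BY-2 medium with 30 g/L sucrose and the normal amount of 2,4-D. The sucrose feeds the cells, and the auxin keeps them dividing.
2. Inoculate at least three flasks from one healthy stock at the routine dilution. A shared stock gives them the same starting point, and replicates show how much flasks vary.
3. Shake them at the usual speed and temperature, keeping the usual ratio of liquid to flask volume. Overfilled flasks can run short of oxygen. The cells need no light.
4. Sample every day or two through to the latest day you might harvest. An early reading cannot tell you how much protein will be present later.
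5. Drain and weigh each sample in the same way, then measure GFP in its extract against a standard. Retained medium would inflate the weight and lower the apparent product per gram.
6. Multiply GFP per gram of fresh weight by the fresh weight the flask would provide that day. This gives total yield, which matters because a small mass of rich cells can hold less protein than a large mass of poorer ones.
7. Grow the larger batch in the same medium and harvest when total yield peaks. Take a few samples along the way, since a change of vessel can shift the timing.

There is no need for a sugar-free comparison, which would simply starve these cells.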